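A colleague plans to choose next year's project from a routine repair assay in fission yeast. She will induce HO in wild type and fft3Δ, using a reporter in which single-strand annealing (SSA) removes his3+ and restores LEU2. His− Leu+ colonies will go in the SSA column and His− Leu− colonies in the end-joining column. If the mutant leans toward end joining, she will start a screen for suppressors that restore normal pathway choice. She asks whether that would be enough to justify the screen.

The screen depends on what the His− Leu− colonies contain. In fft3Δ with this reporter, most or all of them carry the SSA product even though they fail on the selective replica. Her table would show a pathway switch that is not there, and she could spend a year looking for its suppressors.

She should list these colonies as unassigned, recover 10–20 per strain from the nonselective plate, and streak them to single colonies. She should then amplify and sequence LEU2 and the cut site beside parental and Leu+ controls. Restored LEU2 with the intervening DNA gone counts as SSA. End joining needs its own junction as evidence, and a failed amplification assigns nothing.

If f is the fraction of a representative sample with the SSA product, each strain's total becomes plate-scored SSA + (f × double negatives). She should correct for uninduced background and give a binomial interval for f.

My recommendation is to fund the sequencing now and hold the screen until there are junctions showing more end joining.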